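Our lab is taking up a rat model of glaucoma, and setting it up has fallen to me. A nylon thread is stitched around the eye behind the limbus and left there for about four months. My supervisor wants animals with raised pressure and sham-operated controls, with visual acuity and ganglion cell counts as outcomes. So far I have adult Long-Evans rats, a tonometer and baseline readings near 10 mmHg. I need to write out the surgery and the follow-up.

The decision that matters most is how I tie the shams. My instinct would be to lay the thread flat without denting the eye, but that fit often takes pressure to 20 mmHg or more within three to five weeks. The loop seems to tighten, even in adults. Damaged controls would make our effect look too small.

1. I will write the acceptance rules first. Shams need at least 80% of readings below 20 mmHg. Gradually hypertensive eyes need at least 80% at or above 20 from week five. That cutoff sits well above our baselines.

2. I will run 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and secure a slipknot with three simple throws.

3. Sham loops must be very loose, with visible space between the exposed thread and the conjunctiva. I will look again after the last throw and redo any that lie flat. Sliding forceps underneath is no test, since snug loops allow that too.

4. There is no established gap size, so I will photograph pilot eyes, track them for at least five weeks and copy those whose pressure stays normal.

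5. For a gradual rise, I will lay the thread flat. For an immediate one, I will tighten until forceps no longer pass easily.

6. At two minutes, I expect about 45 mmHg in tight eyes. A normal value will not separate loose from snug.

7. Every group gets weekly tonometry until the end, awake and at the same hour. I will inspect individual trends and report exclusions.

8. I will budget spare rats, since some loose eyes become hypertensive and some snug ones never do. Fellow eyes tend to behave alike, so I will count animals.

Even loose loops can reduce acuity, so I will compare vision against both shams and baseline. Snug and tight groups stay separate because their inflammatory responses differ. The evidence is thin and the cause of tightening unknown, so I cannot assume another knot would prevent it.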